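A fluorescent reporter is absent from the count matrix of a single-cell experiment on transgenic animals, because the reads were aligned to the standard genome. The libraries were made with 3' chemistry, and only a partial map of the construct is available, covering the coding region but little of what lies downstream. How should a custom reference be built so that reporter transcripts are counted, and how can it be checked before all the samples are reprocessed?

Add the reporter as an extra contig, but recover its downstream sequence first. Most 3' reads fall within a few hundred bases of the polyadenylation site, so the coding region alone may miss them.

1. Ask the originating lab or repository for the full construct. Otherwise, use 3' RACE and Sanger sequencing on RNA from positive tissue. Assembling unmapped reads outward from the coding region is a free alternative if coverage allows.

2. Append the sequence through the polyadenylation site to the genome FASTA. Add a GTF exon spanning it, with the correct strand, gene_id, transcript_id and gene_name, then run cellranger mkref using your original genome and annotation versions.

3. Test one known positive sample and, ideally, a reporter-negative control. Reporter counts should appear in the expected cells and be essentially absent from the control, with endogenous counts barely changing.

4. Inspect the BAM in IGV for uniquely mapped, sense-strand reads near the 3' end. Aligned reads without counts suggest an annotation error or multimapping.

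If the reporter is an IRES or 2A knock-in using the endogenous 3' UTR, most reads cannot distinguish it from the host gene, so don't duplicate that UTR. Instead, try targeted reporter amplification from leftover barcoded cDNA. Even with a correct reference, expect some fluorescent cells to have zero counts.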